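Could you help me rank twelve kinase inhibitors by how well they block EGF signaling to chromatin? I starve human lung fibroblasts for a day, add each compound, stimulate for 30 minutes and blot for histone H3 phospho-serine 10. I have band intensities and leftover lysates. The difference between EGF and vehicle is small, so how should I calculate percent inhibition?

Reblot before ranking. In starved fibroblasts, the detectable EGF-induced phosphorylation falls on tails dimethylated at lysine 9, which many H3S10ph antibodies cannot bind. Use an H3K9me2S10ph antibody, first confirming that it binds only the dual mark among unmodified, K9me2, S10ph and K9me2S10ph peptides. Run conventional H3S10ph alongside, normalizing each separately to total H3. Findings vary between labs, so check which mark rises without inhibitor. For that mark, percent inhibition is 100 × (EGF − EGF with inhibitor)/(EGF − vehicle).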